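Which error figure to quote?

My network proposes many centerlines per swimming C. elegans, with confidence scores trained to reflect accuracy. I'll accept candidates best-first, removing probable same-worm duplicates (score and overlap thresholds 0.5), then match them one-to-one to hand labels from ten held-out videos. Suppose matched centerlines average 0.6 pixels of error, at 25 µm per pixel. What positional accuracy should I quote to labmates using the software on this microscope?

Let's start with what the number measures. We multiply 0.6 pixels by 25 µm and get 15 µm of average disagreement between accepted centerlines and hand labels. A subpixel value is reasonable, because an adult worm is roughly two or three pixels wide and its intensity profile locates the middle more finely than one pixel.

Could we get that number from a poor network simply because it makes many guesses? We could if the labels picked the closest candidate from the whole pile. Here, though, confidence scores choose the candidates and duplicates are removed before the labels are consulted. We are scoring the same output our labmates will receive, on held-out videos. If the scores were uninformative, poor candidates would survive and we would see larger errors. Matching could flatter us appreciably only if many duplicates remained, which would show up as unmatched predictions.

What could the average hide? Missed worms contribute no error, and suppression may remove a real neighbour where two animals overlap. That affects how complete the detections are, so we report it separately, but it doesn't undermine the positions of the worms that were found.

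So we quote about 15 µm (0.6 pixels) mean centerline error relative to hand labels, for detected worms on this microscope under comparable conditions, with both thresholds at 0.5. Alongside it, we give the distance definition and the fractions of labels and predictions left unmatched.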